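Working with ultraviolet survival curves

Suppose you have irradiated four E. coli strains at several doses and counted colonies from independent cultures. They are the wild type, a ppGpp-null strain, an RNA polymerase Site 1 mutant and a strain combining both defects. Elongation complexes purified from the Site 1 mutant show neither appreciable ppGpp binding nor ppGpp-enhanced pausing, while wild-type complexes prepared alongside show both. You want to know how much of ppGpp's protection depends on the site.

A binding-site mutant reveals a site's contribution only if the mutation disables it. Doubt arises with alleles such as β′ R362A R417A K615A with ωΔ2–5, which leaves most of the guanine pocket intact and can make Site 1 seem unimportant. In that case, one would remove base recognition and test binding. Here, binding and the pausing response are already absent from the elongation complex. The ordinary comparison of survival curves is therefore appropriate.

First, convert counts to viable cells per milliliter. Divide the colony number by the volume plated and multiply by the dilution factor. Record empty plates as below the detection limit.

Second, calculate the surviving fraction, S, by dividing each irradiated titer by the unirradiated titer of the same culture. This corrects for differences in starting density and plating efficiency.

Third, plot mean log S against dose for each strain. Calculate uncertainty from independent cultures, because repeated plates from one culture capture only technical variation.

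Fourth, compare the combined mutant with the ppGpp-null strain at doses where both leave countable colonies. Similar survival supports a shared pathway. Greater sensitivity in the combined mutant means that the altered polymerase has an effect of its own, which should not be credited to lost ppGpp binding.

Fifth, calculate two gaps at each dose. The cost of losing the site is log S(wild type) − log S(site mutant), and the cost of losing ppGpp is log S(wild type) − log S(null). Report both with confidence intervals.

Finally, interpret the gaps directly. If they are similar, Site 1 accounts for most of the protection. If the null is reproducibly more sensitive, as it can be by a small margin at low ultraviolet doses, additional ppGpp targets are a reasonable explanation. Restrict the conclusion to the agent and doses tested.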